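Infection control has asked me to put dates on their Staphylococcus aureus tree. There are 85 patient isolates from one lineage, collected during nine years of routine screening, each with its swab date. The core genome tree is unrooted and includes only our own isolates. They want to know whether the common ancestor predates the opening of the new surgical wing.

Their question is about the root, and I don't have one. Letting TreeTime or rtt pick it by regression is tempting, but regression treats related tips as independent. A misplaced root then forces durations that disagree with the substitution counts. Even with a true strict clock, I'd expect something like a quarter or a third of such fits to fail diagnostics. That expectation rests on simple simulations and says nothing about how many years off I'd be, so I need to check this tree itself.

First, I'll plot root-to-tip distance against date, only to look for temporal signal. A high R² validates neither root nor clock.

Second comes the step that matters most, estimating root and dates together. I'll multiply per-site branch lengths by alignment length and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

Third, I'll run DiagnoDating's posterior predictive check. It simulates substitutions on the dated tree, and I compare four summaries with the observed ones: the mean, variance and maximum of branch lengths, and the internal branches' share of total length. The p-values need false discovery rate correction.

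Fourth, I'll examine residuals on posterior trees, since a point estimate makes them underdispersed. Had I used treedater or LSD, I'd approximate a posterior by multiplying durations by the rate and running BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed. For a branch with l substitutions, I draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. I test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees.

Finally, if a colleague's regression-rooted version fails, I'll compare our roots first. If mine fails too, I'll inspect extreme branches and consider rate variation, recombination, population structure or weak signal. Even a pass won't prove the date right.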